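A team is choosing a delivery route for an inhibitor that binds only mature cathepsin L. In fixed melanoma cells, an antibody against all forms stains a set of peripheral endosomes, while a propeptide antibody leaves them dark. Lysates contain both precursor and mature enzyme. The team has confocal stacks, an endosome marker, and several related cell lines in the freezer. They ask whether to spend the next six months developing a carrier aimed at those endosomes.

**1. What assumption does the carrier project depend on?**

It assumes that endosomes without propeptide staining contain mature enzyme. Yet a fold or binding partner could shield the propeptide there, and the carrier would deliver drug to precursor it cannot bind. The lysate establishes only that mature enzyme exists somewhere.

**2. Which experiment should come first?**

The team should screen its lines by reducing blot for one with precursor and no detectable mature enzyme, then stain and image it identically alongside the melanoma cells. For each antibody, they should calculate the coefficient of variation (100 × standard deviation / mean) over nucleus-free cytoplasm in summed stacks, plus Pearson's correlation with the endosome marker in three dimensions. They should compare the gap between antibodies across lines, averaging three or more independent cultures.

**3. How does the outcome guide the investment?**

If the precursor-only line shows the gap too, the isoform stays unassigned and the images cannot justify the carrier. If the gap accompanies cleavage alone, the target is more credible. Evidence for shielding is indirect and narrow, so they should blot isolated endosomes before committing either way.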